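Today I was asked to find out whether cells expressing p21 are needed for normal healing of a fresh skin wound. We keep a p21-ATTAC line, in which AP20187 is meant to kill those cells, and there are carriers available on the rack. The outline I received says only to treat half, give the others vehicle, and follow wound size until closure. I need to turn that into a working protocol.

The usual first attempt would be to use the available heterozygotes and treat once p21 staining is abundant. Both choices could hand me a false negative.

A single 2 mg/kg dose can slow healing with two transgene copies yet do little with one, probably because there is too little caspase. So breeding comes first. I will establish zygosity by genomic qPCR, looking for twice the dosage of a known heterozygote, and pair homozygotes to supply both groups.

Abundance is also a poor guide to timing. The mRNA is already waiting in skin, protein appears in as little as an hour and a half, and by day 3 the useful work may be over. I will dose shortly before wounding and judge area relative to day 0 across the first three days, with drug-treated wild types as controls.

Other groups have had mixed results, so I need my own evidence of killing: p21 protein counts at 24 hours, with dermis scored apart from epidermis. If we do try heterozygotes and see neither depletion nor delay, I will repeat that regimen in homozygotes before altering the schedule.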